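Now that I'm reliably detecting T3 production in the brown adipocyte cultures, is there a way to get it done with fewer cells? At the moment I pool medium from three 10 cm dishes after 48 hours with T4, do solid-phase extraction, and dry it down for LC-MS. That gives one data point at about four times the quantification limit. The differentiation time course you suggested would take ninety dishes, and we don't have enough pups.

Yes. My best bet is one well of a six-well plate per point, measuring D2 activity in a cell sonicate with radiolabeled T4. Simply shrinking your present method won't work, because a well has about one seventeenth of your pooled area and you have only fourfold headroom.

1. Differentiate all wells together and harvest triplicates at each time point. Scrape into about 150 µl of cold 0.1 M phosphate, pH 6.9, with 1 mM EDTA, 0.25 M sucrose and 10 mM DTT. Sonicate briefly and store at -80 °C.
2. Incubate 20 to 50 µg protein with about 100,000 cpm of iodine-125 T4, 1 nM unlabeled T4, 20 mM DTT and 1 mM PTU for one to two hours at 37 °C. Purify the tracer on LH-20 that day to keep blanks low.
3. Precipitate with serum and TCA, then count the released iodide. Include protein-free blanks and a 100 nM T4 control, which should suppress labeled iodide release by D2. Keep substrate consumption below 20%.

Thirty samples then need five plates, roughly the area of five dishes.

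This measures enzyme capacity. If you need T3 output from intact cells, incubate wells with tracer for 24 hours and separate the products by radio-HPLC.

If radioactivity isn't available, improve the LC-MS method. Reconstitute in 25 to 30 µl and inject most of it, which gains severalfold if you currently inject a small fraction. Add carbon-13 T3 before extraction, use low-binding tubes, and replace any serum with 0.1% BSA during incubation to raise free T4. Include cell-free blanks, since T4 stocks contain some T3. Norepinephrine at 1 µM can boost the signal further, but you would then be following stimulated activity.

Before committing pups, pilot one early and one mature time point, since early cells may produce much less. Expanding the precursors for one passage also stretches each litter, usually with little loss of differentiation.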